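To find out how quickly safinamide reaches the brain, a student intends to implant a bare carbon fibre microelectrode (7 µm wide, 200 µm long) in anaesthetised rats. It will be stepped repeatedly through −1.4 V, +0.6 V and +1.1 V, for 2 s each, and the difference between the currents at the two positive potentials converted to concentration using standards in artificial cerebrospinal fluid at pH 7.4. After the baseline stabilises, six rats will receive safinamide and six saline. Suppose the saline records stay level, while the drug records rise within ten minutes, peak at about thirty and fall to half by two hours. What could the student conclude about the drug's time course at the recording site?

Subtracting the current at +0.6 V from that at +1.1 V largely removes easily oxidised substances, such as ascorbate and catecholamines, while retaining the current from safinamide, which needs the higher potential. Each cycle takes six seconds, so sampling is ample for changes over tens of minutes. The level saline records indicate that injection, continued anaesthesia and baseline drift do not produce the rise and fall.

One might wonder about calibrating in a salt solution, since proteins coat a bare carbon fibre in tissue and reduce its sensitivity. That could well make the calculated concentrations too low. The question, however, is about timing. If the coated electrode had half its original sensitivity, every point on the curve would be halved, but the peak would occur at the same time and the signal would take just as long to fall to half of it.

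To distort the time course, sensitivity would have to keep changing substantially during the recording. Most protein adsorption occurs soon after implantation, and dosing begins only once the baseline has stabilised. Continued heavy fouling would also be expected to shift the background current, yet the saline records stay level. A thin protein film might slow the response by seconds, which is negligible here. Fouling therefore affects the concentration scale without materially changing the shape of the curve.

The student can conclude that safinamide reaches the recording site within ten minutes of dosing, peaks there at about thirty minutes, and falls to half its peak level by two hours, roughly ninety minutes after the maximum.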